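A system with capacity to spare can suffer a large loss and still deliver its usual output.

Yeast make much more of the carrier Pex7 than they need to bring proteins into peroxisomes. A transport mutant can consequently look healthy under the microscope until the carrier supply is reduced.

Immunodeficient mice can be so hospitable to Borrelia that a weak mutant reaches the same numbers as its parent, probably because bacterial loads plateau. Starting with fewer bacteria brings out the gap between them.

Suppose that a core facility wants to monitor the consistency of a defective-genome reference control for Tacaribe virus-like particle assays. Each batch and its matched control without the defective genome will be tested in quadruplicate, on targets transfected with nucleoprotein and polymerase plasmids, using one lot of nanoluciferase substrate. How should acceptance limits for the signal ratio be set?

These limits would rest on a heavily assisted response, which can stay steady while the underlying activity varies.

| Case | Assistance | Hidden loss |
|---|---|---|
| Yeast | Surplus carrier | Transport function |
| Borrelia | Permissive host | Colonising ability |
| Particles | Added viral proteins | Packaged minigenome |

Ratios would bunch near one, probably because the helpers relieve competition, and inactive batches would pass alongside active ones.

Set the limits using untransfected targets, since supplemented ones largely hide interference. First require a control signal that is clearly above no-polymerase background and drops when supernatant is diluted. Then measure the ratio across independent preparations, and derive limits from that variation, keeping the upper limit clearly below one.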